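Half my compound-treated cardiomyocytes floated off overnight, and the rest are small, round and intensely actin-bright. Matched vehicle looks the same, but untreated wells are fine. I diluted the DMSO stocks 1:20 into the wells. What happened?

The DMSO almost certainly killed them. A 1:20 dilution gives 5% DMSO, about 50 times the usual 0.1%, which explains why vehicle looks the same. The round, actin-bright cells are contracted and probably dying, so start with fresh cells and draw no conclusions about the compounds.

Make 1,000x stocks, dilute them 1:100 in warm medium, then add 10 µL to 90 µL in each well. This gives 0.1% and keeps neat DMSO off the cells. Match that percentage across all doses and vehicle, and check the intermediate dilution for precipitate.

If your stocks are too dilute for that, first test vehicle alone at 0.1%, 0.3% and 0.5% for the full exposure, and use only a level that leaves attachment, beating and your readout unchanged.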